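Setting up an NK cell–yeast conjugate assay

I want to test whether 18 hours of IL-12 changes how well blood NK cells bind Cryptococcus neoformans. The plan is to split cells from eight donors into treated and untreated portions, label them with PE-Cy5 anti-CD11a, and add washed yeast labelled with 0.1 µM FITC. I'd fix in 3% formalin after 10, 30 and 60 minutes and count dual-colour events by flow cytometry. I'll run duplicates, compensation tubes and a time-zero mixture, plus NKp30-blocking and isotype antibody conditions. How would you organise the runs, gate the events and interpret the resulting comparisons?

A yeast cell first meets dilute FITC, which attaches to accessible amines, and is then washed. To distort binding, the dye would have to mask many ligands or injure the cell. At 0.1 µM, labelling should be sparse and leave the polysaccharide capsule and wall glucans essentially intact. Both treatment arms also meet the same yeast, so a false IL-12 effect is unlikely.

An NK cell spends 18 hours in culture before antibody coats its CD11a. This could hinder LFA-1, which matters for tumour targets, but cryptococcal recognition relies substantially on NKp30 and appears largely independent of LFA-1. The cell should still be responsive when it meets yeast. It will keep making and breaking contacts until fixed, so waits and mixing must match between tubes.

The plan is sound. Each donor's paired portions should run together, using purified NK cells because other leukocytes also carry CD11a. Preincubate with blocking or isotype antibody, mix at a fixed ratio at 37 °C, and stagger starts for punctual fixation. Fix the time-zero partners immediately on mixing and acquire everything slowly at equal density.

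Use a broad scatter gate without singlet exclusion, which would discard conjugates. Set quadrants from single-colour tubes, divide dual-positive events by all CD11a-positive events, and subtract time zero. Average duplicates and compare time courses within donors. Higher values with IL-12 indicate greater binding, while an earlier rise to the same plateau indicates faster binding. Loss of that gain with anti-NKp30, relative to isotype, supports NKp30 dependence. Killing requires a separate assay.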